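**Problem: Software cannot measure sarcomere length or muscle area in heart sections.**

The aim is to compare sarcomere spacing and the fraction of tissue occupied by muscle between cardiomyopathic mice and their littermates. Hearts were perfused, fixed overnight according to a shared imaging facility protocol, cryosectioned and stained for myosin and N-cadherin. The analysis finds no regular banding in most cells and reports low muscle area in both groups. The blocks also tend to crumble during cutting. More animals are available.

**Likely cause:** Read the fixative recipe. Facility protocols developed for brain may use 9% glyoxal with 8% acetic acid. In heart, this makes tissue brittle, abolishes sarcomere staining and can reduce the area occupied by fibers by nearly a third. Adjusting the software cannot restore the bands, and the gaps may be misread as disease. Milder cell culture recipes are also a poor substitute, because just 0.8% acid can remove most N-cadherin contrast.

**Remedy:** Prepare new hearts without acetic acid or ethanol. This is the change that matters most.

1. Make 3% glyoxal in PBS, taking the stock volume as final volume × 3 ÷ stock percentage. For 100 mL, use 7.5 mL of 40% stock and 92.5 mL PBS.
2. Write down the pH. Keep the fixative at 4°C in darkness for no more than a month.
3. Flush PBS through the left ventricle, follow with fixative, and leave the heart immersed overnight at 4°C.
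4. Wash, then move through 15% and 30% sucrose for a night each. Freeze and cut.
5. Treat sections with 0.5% Triton X-100 and 0.2% Tween-20 in PBS for an hour before blocking and staining.

**Confirm before measuring:** Myosin should form bands, and a rim along the plasma membrane suggests artifact. Eosin-stained healthy tissue should show closely packed fibers. Estimate contrast by dividing peaks by valleys along intensity profiles. In thick sections, plot signal against depth, since myosin signal can halve within about five micrometers. Then measure band spacing and muscle area at matched depths.

**Limits:** Support for this recipe is thin, pH-adjusted mixtures may behave differently, and some targets, including periostin and VE-cadherin, may gain nothing. Check each antibody against both 15-minute and overnight paraformaldehyde, and test acid and ethanol individually if you want to use them.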